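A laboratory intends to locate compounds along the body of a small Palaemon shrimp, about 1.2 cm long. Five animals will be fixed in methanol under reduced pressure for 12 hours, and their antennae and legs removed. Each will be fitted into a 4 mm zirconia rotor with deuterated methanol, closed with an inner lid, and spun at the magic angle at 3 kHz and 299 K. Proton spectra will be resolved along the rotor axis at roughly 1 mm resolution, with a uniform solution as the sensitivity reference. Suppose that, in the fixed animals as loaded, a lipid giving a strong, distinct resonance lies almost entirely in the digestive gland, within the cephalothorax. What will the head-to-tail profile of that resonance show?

The profile depends on whether the lipid stays where it was at loading and whether each position is detected fairly. Extraction during fixation is already accounted for, since the stated distribution describes the fixed animals.

Spinning is the first concern. At 3 kHz and a radius of about 1.5 mm, the acceleration is roughly 50,000 g, enough to disrupt soft, fresh tissue. However, this force is radial, whereas the profile is axial. Moving the signal into the abdomen would require the gland to rupture and its contents to travel several millimetres lengthwise. A methanol-hardened animal, supported by its exoskeleton and the rotor wall, is much more likely to undergo slight local compression.

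Leaching into the deuterated methanol is the second concern. Dissolved lipid could diffuse a millimetre or two in an hour, so a long run might produce a shoulder or a low background. Flattening the profile would require much of the lipid to dissolve and travel the length of the body. Lipid still concentrated in the gland after 12 hours in methanol is probably poorly soluble or well retained, as storage triglycerides are, making that unlikely. Comparing early and late profiles would reveal any drift.

Finally, coil sensitivity falls towards the ends of a sample this long. The uniform solution measures that response and allows correction, and the gland lies some way behind the tip of the head. A strong resonance there should remain clear, although the extreme ends will be noisier.

The corrected profile should therefore show one dominant peak in the cephalothorax at the position of the digestive gland, roughly 2 to 4 mm wide including the 1 mm blurring, and fall to near baseline along the abdomen and tail. The five animals should agree once aligned for orientation and length, giving a faithful picture of the lipid's location as loaded.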